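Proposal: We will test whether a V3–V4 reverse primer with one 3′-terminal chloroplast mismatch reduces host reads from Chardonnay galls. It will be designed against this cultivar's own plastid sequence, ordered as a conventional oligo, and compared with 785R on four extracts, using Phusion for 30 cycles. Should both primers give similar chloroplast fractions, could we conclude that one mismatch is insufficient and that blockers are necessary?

Review: One might fear that the cultivar lacks the distinguishing base, but designing against its own sequence settles that.

The difficulty is that the assay can alter the very thing being tested. If a process corrects the difference between treatment and control, they will look alike however useful that difference is. Phusion's proofreading can excise your terminal mismatch, leaving both primers able to copy chloroplast. You might then discard a sound design and buy blockers needlessly. The evidence is not unanimous, and suppression occasionally survives proofreading without explanation, so your combination needs testing.

A single mismatch can nearly eliminate chloroplast reads without blockers, provided that it stays on the primer. Join the last two bases with a phosphorothioate bond, or run the comparison with non-proofreading Taq. Score the two organelles separately, since mitochondria should keep amplifying. If chloroplast all but disappears, you may provisionally plan on 30–90% bacterial reads.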